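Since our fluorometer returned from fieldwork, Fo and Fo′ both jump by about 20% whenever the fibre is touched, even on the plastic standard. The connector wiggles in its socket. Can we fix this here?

Probably, yes. A jump on the plastic standard rules out the leaves, and the wiggling connector is the likely culprit, since tiny movements change how much light passes between fibre and instrument.

Switch off, remove the fibre and check for grit that stops it seating. Use a hand blower on the socket, and clean the fibre ends with lens tissue and the cleaner your manual recommends. Push the connector fully home and gently tighten its collar or set screw, checking that neither went missing in the field. If the socket itself moves, tighten its mounting nut if accessible.

Next, clamp the tip over the standard and touch the fibre again. The reading should hold within about 1%. If it still jumps, hold the connector still and gently flex the cable section by section. A response at one spot suggests broken fibres, which you can confirm by borrowing another bundle, and means replacement. A cracked socket or movement inside the case needs the manufacturer, though taping the cable to a rigid support may keep you working meanwhile.

Once it is steady, redo the zero offset and take fresh dark readings, because reseating changes the signal level. Flag the recent field data too. Fv/Fm and ΦPSII probably survived if nothing moved during the flash, but NPQ and anything using Fo′ are less certain.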